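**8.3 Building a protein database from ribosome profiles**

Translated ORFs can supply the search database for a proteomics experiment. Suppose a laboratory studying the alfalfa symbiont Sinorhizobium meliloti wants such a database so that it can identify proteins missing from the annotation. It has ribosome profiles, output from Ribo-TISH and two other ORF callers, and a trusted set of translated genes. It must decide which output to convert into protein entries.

A search cannot identify peptides absent from its database, so first establish which caller recovers most of each gene. Shared stop codons are insufficient evidence. Ribo-TISH frequently reports nested fragments in bacteria, and these can retain the stop while omitting most of the protein.

For each caller, calculate the fraction of trusted genes for which one same-strand prediction gives an overlap spanning at least 70% of both gene and prediction. Recalculate at 1% and 90%. Favor callers whose recovery stays high. A large loss beyond 1% warns of truncated entries, which should be checked in a genome browser before the database is built.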